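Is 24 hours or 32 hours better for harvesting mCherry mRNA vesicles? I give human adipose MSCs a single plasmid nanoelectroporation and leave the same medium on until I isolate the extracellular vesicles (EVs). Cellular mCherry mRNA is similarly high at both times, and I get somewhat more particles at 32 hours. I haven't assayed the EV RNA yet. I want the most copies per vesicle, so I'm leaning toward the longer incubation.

Best answer: Both are probably too long. For copies per vesicle, try stopping at 8–12 hours. For a balance with total yield, try 16.

Your cells can stay full of transcript long after they have largely stopped loading it. EV mRNA tends to top out with cellular mRNA at roughly 8 hours and then drop fast, whereas particle output is greatest at roughly 12. Your extra incubation mostly adds poorly loaded vesicles to the good ones.

Those figures haven't been widely replicated, so find your own cutoff. Swap and save the medium every 4 hours from pulsing until hour 32, doing the same for untreated and buffer-pulsed cells. Run size exclusion on each sample, count the small EVs (N), and measure copies (M) by RT-qPCR after DNase, using synthetic mCherry mRNA standards. Plot ΣM and ΣM/ΣN against stopping time. Pick the highest pooled loading that still supplies enough total copies.

If the early signal looks suspiciously good, check it without reverse transcriptase before blaming plasmid. Finally, make sure the message is full length and recipient cells make mCherry.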